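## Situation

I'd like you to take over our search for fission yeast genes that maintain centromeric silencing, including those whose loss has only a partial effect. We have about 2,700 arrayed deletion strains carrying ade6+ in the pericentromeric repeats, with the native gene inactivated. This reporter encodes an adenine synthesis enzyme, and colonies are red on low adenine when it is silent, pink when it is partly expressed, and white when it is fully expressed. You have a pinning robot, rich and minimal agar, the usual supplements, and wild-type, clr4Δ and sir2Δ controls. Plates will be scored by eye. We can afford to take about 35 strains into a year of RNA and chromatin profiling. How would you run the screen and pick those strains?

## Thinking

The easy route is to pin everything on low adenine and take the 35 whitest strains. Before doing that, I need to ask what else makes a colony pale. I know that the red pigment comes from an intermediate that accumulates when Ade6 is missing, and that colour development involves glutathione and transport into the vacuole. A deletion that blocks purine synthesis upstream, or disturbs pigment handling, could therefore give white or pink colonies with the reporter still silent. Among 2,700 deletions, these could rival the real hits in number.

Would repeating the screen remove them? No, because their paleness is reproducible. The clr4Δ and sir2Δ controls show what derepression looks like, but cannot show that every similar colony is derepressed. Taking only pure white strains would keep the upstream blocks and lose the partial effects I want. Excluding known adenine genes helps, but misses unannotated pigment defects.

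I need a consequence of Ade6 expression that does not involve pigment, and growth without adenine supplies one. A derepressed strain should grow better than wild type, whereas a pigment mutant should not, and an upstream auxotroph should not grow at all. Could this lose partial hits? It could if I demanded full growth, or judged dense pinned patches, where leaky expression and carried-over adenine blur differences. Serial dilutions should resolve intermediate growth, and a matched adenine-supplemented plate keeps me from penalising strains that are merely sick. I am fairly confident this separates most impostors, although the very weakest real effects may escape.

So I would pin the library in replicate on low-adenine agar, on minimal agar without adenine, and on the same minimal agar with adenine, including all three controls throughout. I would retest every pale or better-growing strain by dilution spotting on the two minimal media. That leaves the question of whether colour should have any say in the final choice, particularly for partial effects. Pink is what a partial silencing defect should look like, but it is also what any mild disturbance of purine flux or pigment handling would give, so I expect that class to be heavily contaminated. Once a strain has shown better growth without adenine, I already have more direct evidence that it makes Ade6. Asking it to be pink as well could exclude a real hit whose change of shade is too slight to see. Partial defects have their own place on the growth scale, between wild type and clr4Δ.

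I would therefore read the plates when sir2Δ has clearly separated from wild type, and sort strains into strong, intermediate, barely above wild type and wild-type growth, each judged against its supplemented plate. The 35 places would go to the strong and intermediate growers, whatever their colour. If too many qualified, I would keep the most reproducible from both growth classes, and if too few did, I would not fill the gap with pink strains. Colour would be recorded only as supporting information.

Before committing the year, I would confirm each deletion by PCR and measure native centromeric transcripts, since better growth could still reflect an effect confined to the reporter.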